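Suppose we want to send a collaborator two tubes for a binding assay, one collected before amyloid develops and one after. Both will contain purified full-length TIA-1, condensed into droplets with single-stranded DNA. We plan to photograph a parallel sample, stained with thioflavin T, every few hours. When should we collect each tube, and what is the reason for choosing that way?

Let whole-sample fluorescence set your schedule, because these droplets glow from the start and look the same while amyloid forms. Nobody knows why. Their glow might mostly reflect viscosity, or the fibrils might lie mainly outside them. So record bulk thioflavin T from mixing, against a blank of dye and DNA, and take the time to half its rise as your measure of timing. Collect one tube fresh and the other at the plateau. Send them once electron microscopy shows new fibrils in the older material, however alike the photographs look.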